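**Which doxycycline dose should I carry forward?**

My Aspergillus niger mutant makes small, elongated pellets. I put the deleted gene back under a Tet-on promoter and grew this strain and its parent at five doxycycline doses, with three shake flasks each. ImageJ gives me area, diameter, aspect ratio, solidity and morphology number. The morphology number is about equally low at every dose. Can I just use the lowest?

**Best answer**

Not yet. Morphology number is roughly (solidity/aspect ratio)^1.5. If normal hyphae return in patches, pellets get ragged as they get rounder, and the two changes can cancel.

Plot each measurement against dose, using flasks as replicates. Rank doses by their gaps from the matched parent in diameter, aspect ratio and pelleted percentage (100 × pellet area / total fungal area). Then examine the edges, because falling solidity could mean healthy outgrowth, damage or bad outlining. Count solidity only if it visibly tracks recovery. The patchiness explanation rests on limited visual evidence, so confirm it in your strain.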